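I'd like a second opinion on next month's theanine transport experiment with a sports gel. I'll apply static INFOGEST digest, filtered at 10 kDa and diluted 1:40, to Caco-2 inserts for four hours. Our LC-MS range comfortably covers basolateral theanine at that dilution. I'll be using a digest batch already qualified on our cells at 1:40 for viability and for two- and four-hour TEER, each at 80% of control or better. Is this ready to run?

Yes, it is. At 1:10, digests filtered at 10 kDa lower TEER within 2–4 hours, usually without an MTT warning, and leakage can look like uptake. That is when I'd default to 3 kDa. The effect varies between labs, which makes checking on your own cells important, but your batch's qualification covers that at both time points. Theanine is also measurable at 1:40, so you need no tighter filter. Keep your routine TEER and viability controls, run the experiment as planned, and report basolateral theanine as a percentage of the amount applied.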